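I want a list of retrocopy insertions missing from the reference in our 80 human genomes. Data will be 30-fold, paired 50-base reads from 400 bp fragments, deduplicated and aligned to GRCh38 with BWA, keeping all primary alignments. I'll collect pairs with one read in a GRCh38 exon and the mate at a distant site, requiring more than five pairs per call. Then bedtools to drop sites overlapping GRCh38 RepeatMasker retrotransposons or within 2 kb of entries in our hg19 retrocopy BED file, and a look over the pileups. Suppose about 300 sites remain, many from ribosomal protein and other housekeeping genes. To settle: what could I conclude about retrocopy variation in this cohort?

I start with what else could put one read in an exon and its mate far away. Fifty-base reads can fit a gene and its existing retrocopies almost equally well, and keeping all primary alignments retains the ambiguous ones. BWA's pairing resolves most, but a variant or sequencing error can send a mate to the wrong copy. Deduplication won't remove those independent fragments, and six pairs is a low bar, especially if pooled across 80 genomes. Still, these errors should concentrate at reference retrocopies, so masking those would normally contain the problem.

That makes the BED file important, and it is in hg19 coordinates while my calls are in GRCh38. Bedtools simply compares chromosome names and numbers, so it will run without complaint. Across most of the genome the builds are offset by far more than 2 kb, often by tens of kilobases to megabases. I would remove mostly unrelated sites and retain most artefacts at known retrocopies. RepeatMasker won't rescue this, because it generally doesn't annotate the gene-derived bodies of processed pseudogenes. Nor is the housekeeping enrichment reassuring: those genes produce new retrocopies, but ribosomal protein genes also dominate the old ones. Pileups at either can look convincing.

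The RepeatMasker filter has its own cost. It excludes roughly 40% of the genome, including real insertions there, so even a clean list would be incomplete.

I couldn't yet conclude that the cohort carries 300 non-reference retrocopies, or infer anything from their parent genes. A substantial share, possibly most, are likely to be retrocopies already in GRCh38. I would lift the BED file over or use a GRCh38 annotation, then refilter the original calls to recover wrongly discarded sites too. I would also require uniquely mapped anchors and check that each site lacks nearby reference sequence matching the parent gene. Survivors supported by junction reads, a poly(A) tail or a target-site duplication would form my catalogue, with a subset confirmed by PCR.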